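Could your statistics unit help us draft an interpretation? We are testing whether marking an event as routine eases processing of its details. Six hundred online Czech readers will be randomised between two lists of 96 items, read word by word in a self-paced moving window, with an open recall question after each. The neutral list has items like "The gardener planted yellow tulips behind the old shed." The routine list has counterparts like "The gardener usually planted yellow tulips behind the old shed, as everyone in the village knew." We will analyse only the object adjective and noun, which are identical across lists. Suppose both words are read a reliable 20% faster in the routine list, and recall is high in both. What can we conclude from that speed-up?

The adjective and noun are identical across lists, so their length and frequency cannot explain the difference. Randomising six hundred readers should balance reading speed and equipment. The object is not sentence final in either version, which makes final wrap-up an unlikely cause. High recall argues against wholesale skimming, although it could stay high through a considerable change of pace.

The word for "usually" marks routine, but it also puts the object one keypress later and changes what spills over from the preceding words. Readers tend to accelerate through a sentence, so that could contribute, though I doubt one position would yield 20%.

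At first the closing clause seems harmless, since it comes after the measured words. But a moving window normally displays the unread words as dashes, so it reveals sentence length from the outset. In the English examples, one reader faces nine words and the other sixteen. Someone who sees much more to get through may press faster from the start.

The list design adds to this. Each person reads 96 items of one kind, so even without the dashes, the routine group can learn that sentences are long and end in a comment with little new detail. That gives them a reason to hurry and a stretch in which to finish digesting the object before the recall question. Neutral readers meet the question sooner and may memorise as they go. Either habit could change times on identical words without making them easier to understand. I cannot say that this happened, but routine meaning and sentence shape vary together in every item.

I would write that the object words were read 20% faster in the longer, routine-marked sentences, with high recall in both groups, and that the design cannot attribute this to routine marking. Before making that stronger claim, I would run one comparison in which neutral items have a non-habitual adverb and a closing clause of matched length. I am confident that this limit applies, and unsure how much of the speed-up would survive.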